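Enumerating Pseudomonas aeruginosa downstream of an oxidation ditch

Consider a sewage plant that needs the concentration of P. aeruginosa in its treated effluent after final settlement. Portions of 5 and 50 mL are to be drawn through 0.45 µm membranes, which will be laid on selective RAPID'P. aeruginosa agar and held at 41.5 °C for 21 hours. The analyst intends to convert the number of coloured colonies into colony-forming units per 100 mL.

Colonies must grow a second time before they enter the result. With treated effluent under these conditions, about a quarter of coloured colonies fail when transferred directly onto the same agar, and nearly all those failures are other organisms.

Pick blue, green, brown and brown-tinged colonies, since most true colonies from effluent show some brown. Streak them on fresh RAPID'P. aeruginosa agar, at most eight per plate, and incubate at 41.5 ± 1 °C for 21 ± 3 hours. False positives drop from about a third to a tenth, with very little loss of P. aeruginosa. Report 100 × colonies that regrow ÷ millilitres filtered.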